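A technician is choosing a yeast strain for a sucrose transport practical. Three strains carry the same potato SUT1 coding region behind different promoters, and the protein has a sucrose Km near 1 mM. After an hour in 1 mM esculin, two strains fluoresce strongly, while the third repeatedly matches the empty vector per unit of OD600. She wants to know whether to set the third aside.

Measured fluorescence is background plus accumulated uptake, whose rate at substrate concentration S is Vmax × S/(Km + S). When Km far exceeds S, as it can for SUT4 proteins, real uptake may disappear into background, and more esculin is needed. Here Km is near S, giving roughly half saturation in all three strains. The dim strain therefore has little transport capacity. She should keep 1 mM and set that strain aside. Sucrose Km only approximates esculin affinity, and results vary between laboratories, so she should recheck her chosen strain against empty vector before class.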